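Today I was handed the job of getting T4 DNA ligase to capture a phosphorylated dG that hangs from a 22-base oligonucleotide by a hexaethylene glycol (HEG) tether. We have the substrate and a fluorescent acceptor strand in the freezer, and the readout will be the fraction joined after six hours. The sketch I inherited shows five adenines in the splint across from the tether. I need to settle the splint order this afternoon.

My first question is whether the tether can reach. Its typical span is 0.79 times its extended 24.5 Å, or about 19 Å. Five stacked adenines would span nearly 28 Å, so what looks like a tidy helix would probably keep the dG out of position and cost me most of the product. Two bases span 18.6 Å, and I will order two thymidines. Any longer version gets thymidines too, because they can loop out where adenines resist. These distances are only a guide, so I will run a three-thymidine splint alongside.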